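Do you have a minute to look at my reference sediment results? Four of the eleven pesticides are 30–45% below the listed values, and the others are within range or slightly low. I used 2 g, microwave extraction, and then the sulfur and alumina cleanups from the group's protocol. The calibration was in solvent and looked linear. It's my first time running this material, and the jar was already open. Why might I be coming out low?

My best bet is loss during cleanup, since only some compounds are badly affected. Alumina that is too active or eluted too weakly holds back polar pesticides such as dieldrin, endrin and the endosulfans, so check its deactivation and collect an extra, more polar fraction. If your sulfur step uses fine copper powder, it can degrade heptachlor and some organophosphates, so rinse it acid-free and shorten the contact, or try coarse granules (10 to 40 mesh). Well-rinsed granules are much gentler, probably because they have less surface area, and are a less likely cause of losses this large.

Which four are low is a useful clue. HCB and the HCHs suggest evaporation, so use a keeper and never go dry. Low DDT with raised DDD or DDE suggests inlet breakdown, which calls for a fresh liner. Incomplete extraction is also possible, and 1:1 hexane/acetone at 110 °C for 15 minutes, done twice, is a good check.

To separate these, take a standard through each cleanup and the evaporation individually, and spike a finished extract. Low recovery of that last spike points to matrix effects, which need matrix-matched calibration. If everything passes, suspect extraction, then try a fresh jar.

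The open jar is more likely to explain the slight general shortfall, through absorbed moisture, so dry a separate portion and correct to dry mass. Also check that those four values are certified rather than indicative, and look at their uncertainties before repeating anything.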